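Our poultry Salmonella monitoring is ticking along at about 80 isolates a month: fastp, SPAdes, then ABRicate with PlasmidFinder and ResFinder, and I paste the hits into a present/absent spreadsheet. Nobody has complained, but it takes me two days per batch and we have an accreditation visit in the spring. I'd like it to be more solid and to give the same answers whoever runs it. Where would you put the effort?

I'd put the effort into replacing the pasting with one locked, automated pipeline, then validating it. Your tools are reasonable, and manual transcription is both the likeliest source of error and the hardest step to audit.

Wrap the existing steps in Snakemake or Nextflow, so that a sample sheet goes in and the finished spreadsheet comes out. Use containers with fixed versions and keep dated copies of the databases, since updates can change calls. Each report should record the versions, settings, operator and input checksums. Bactopia is a good alternative if nobody can maintain code. Either should cut your hands-on time to an hour or two.

Next, make the judgement calls explicit. Reasonable starting limits are 30x depth, an assembly of 4.4 to 5.3 Mb, fewer than 300 contigs, and a species and contamination check. Set ABRicate's thresholds yourself, for example 90% identity and 60% coverage for ResFinder, and 95% and 60% for PlasmidFinder, with partial genes flagged for review. Report QC failures separately, so that a poor genome never reads as "absent".

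Even when QC passes, SPAdes can occasionally drop a whole plasmid, and ABRicate only sees contigs. Have the pipeline also map the trimmed reads to both databases with KMA, setting coverage and depth limits from known positives and negatives. Follow up hits found only in the reads with plasmidSPAdes, then PCR if still unclear, and report negatives as "not detected".

ABRicate misses resistance point mutations, including the gyrA changes that matter for fluoroquinolones in poultry. If you report predicted resistance, add AMRFinderPlus with --organism Salmonella before validating.

For validation, assemble 30 or so isolates covering your usual serovars and genes, including reference or proficiency strains with independently known answers. Add a low-depth and a contaminated dataset to prove that they fail. Set acceptance criteria beforehand, have two people run the panel from the SOP alone, and resequence a few isolates from fresh cultures. Rerun the panel after every software or database change. Also reprocess two old batches and explain any disagreements with your spreadsheets.

Ask your accreditation body now whether this method falls within the visit's scope, and check your plan against ISO 23418, which covers sequencing of foodborne bacteria. Aim to have three months of routine records by spring, then rehearse tracing one reported result back to its raw reads.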